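A deadline that suits ordinary cases will make slow ones look like failures. Consider mutant mice with deficient uterine glands and sluggish progesterone signalling. Given the implantation signal LIF on the standard day, they don't respond, and seem beyond rescue. Their uteri simply become receptive late, and an injection one day later lets embryos attach. Users of our organoid service should read the following request with those mice in mind.

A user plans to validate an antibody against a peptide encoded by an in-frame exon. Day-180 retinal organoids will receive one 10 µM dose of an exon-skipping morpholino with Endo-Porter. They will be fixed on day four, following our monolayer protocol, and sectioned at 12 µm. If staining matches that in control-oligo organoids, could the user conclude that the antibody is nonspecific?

The verdict would rest on one date, chosen for a different preparation. Where that date precedes the response, delay passes for inability. Monolayers set the schedule here, as normal mice do for LIF, and the organoids are the latecomers. Most of the epitope would probably remain, so a good antibody could be condemned.

Whereas the mice need a later injection, organoids need a longer treatment. Their skipping can build over weeks, to roughly a third by week four with one dose, or over half with weekly doses, although these figures come from one exon. Please don't escalate to 25 µM, where toxicity begins. Give 10 µM weekly for four weeks, confirm skipping by RT-PCR in sibling organoids, and then look for reduced, rather than absent, staining.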